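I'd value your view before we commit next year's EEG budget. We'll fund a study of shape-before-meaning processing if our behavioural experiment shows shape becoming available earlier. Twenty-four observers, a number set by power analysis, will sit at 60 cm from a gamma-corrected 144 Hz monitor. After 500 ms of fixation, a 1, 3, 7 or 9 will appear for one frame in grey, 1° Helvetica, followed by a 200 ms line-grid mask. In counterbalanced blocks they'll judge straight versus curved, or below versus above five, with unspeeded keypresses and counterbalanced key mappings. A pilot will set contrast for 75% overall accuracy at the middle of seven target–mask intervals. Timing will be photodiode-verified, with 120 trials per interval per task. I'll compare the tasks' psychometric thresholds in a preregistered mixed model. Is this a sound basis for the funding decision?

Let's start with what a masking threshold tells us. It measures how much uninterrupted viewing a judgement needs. That reading assumes correct answers come from seeing the digit or from blind luck. Could an observer do better than chance after seeing nothing? A line grid may camouflage 1 and 7 more than 3 and 9. Both hidden digits are straight, so "nothing visible" becomes a useful clue to shape. They straddle five, so it gives no clue to magnitude. We could obtain a shape advantage with no difference in processing time.

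None of the planned safeguards would expose this. The photodiode verifies what the screen shows, not what people detect. Counterbalancing swaps keys and order, but the guess "straight" follows whichever key it is given. A pooled 75% can average two nearly invisible digits with two clear ones. More observers and a preregistered model would only estimate the bias more precisely.

We should therefore hold the funding decision and add a present/absent pilot, interleaving the four digits across all seven intervals with 50% blanks. We then adjust each digit's contrast until their d′ values agree at intermediate intervals, and compare the tasks using those matched stimuli.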